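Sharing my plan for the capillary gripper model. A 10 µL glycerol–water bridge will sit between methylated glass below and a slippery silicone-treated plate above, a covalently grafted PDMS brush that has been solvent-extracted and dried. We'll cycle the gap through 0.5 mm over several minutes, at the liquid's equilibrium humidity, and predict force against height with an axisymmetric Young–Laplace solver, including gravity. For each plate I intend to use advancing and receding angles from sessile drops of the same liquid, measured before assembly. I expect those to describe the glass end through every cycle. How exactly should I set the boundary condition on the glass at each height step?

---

The first concern is whether the glass remains the surface that was measured. Free silicone could travel across the bridge, lower its surface tension and lubricate the glass, changing the hysteresis with cycling. A grafted, extracted and dried brush leaves little mobile material, so that risk is small. Evaporation or water uptake could mimic a drifting angle, but equilibrium humidity largely removes both. Viscous bending of the meniscus is also negligible at a few micrometres per second, since the capillary number stays around 0.0001 or below even for nearly pure glycerol.

What remains is ordinary hysteresis, which requires a boundary condition with memory. At each new height, first hold the glass contact radius at its previous value and solve at fixed volume, with pressure as an unknown. Read off the glass angle through the liquid. If it lies between the receding and advancing values, accept the pinned solution. If it exceeds the advancing value, impose that angle and solve again with the radius free to grow. If it falls below the receding value, impose that angle and let the radius shrink.

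Apply the same test at the upper plate, iterating until both ends are consistent, because slip at one changes the angle at the other. A moving line must repin whenever the solution would send it the wrong way, as normally happens on reversal. Start from the measured contact radii after assembly, carry them between cycles, and refine the steps near each switch. Calculate force from the pressure and surface tension terms at the plate carrying the sensor, since the two ends differ by the liquid's weight, about 0.1 mN.

The sessile angles should very probably describe the glass throughout, so go ahead with this pinning and sliding rule.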